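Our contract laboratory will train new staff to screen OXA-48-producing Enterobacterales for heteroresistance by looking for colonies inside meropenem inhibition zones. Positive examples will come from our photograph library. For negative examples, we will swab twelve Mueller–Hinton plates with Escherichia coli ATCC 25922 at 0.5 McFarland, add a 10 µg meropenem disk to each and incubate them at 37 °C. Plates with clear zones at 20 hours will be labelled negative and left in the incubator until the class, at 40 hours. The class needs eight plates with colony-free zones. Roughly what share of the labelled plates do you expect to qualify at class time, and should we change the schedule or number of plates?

The weak point to examine is the twenty hours between labelling and use. A clear zone at the first reading does not prove that every cell within it is dead, and meropenem decays in warm agar. Survivors could produce misleading colonies if the concentration fell below the inhibitory level early enough for them to grow.

The numbers argue against that. This strain has a meropenem MIC of roughly 0.008 to 0.06 mg/L and normally gives a zone around 30 mm across. Even spread evenly through 25 mL of agar, 10 µg would give 0.4 mg/L, over ten times a typical MIC, and the concentration within the zone will be higher than that average. The edge is established in the first several hours, while drug is still diffusing outward. Several halvings through decay should therefore leave the interior inhibitory, and any survivor would still need many hours to become visible.

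Resistant subpopulations are no stronger an objection. ATCC 25922 has no carbapenemase to destroy the drug, and mutants able to grow well inside a meropenem zone should be rare in a standard swabbed inoculum. The behaviour of the OXA-48 producers in your photographs gives no reason to expect the same here. The lawn will thicken and the margin may shift slightly, but the trainees are looking for discrete colonies, so a small change in diameter is immaterial.

That leaves drying and contamination. Lidded plates of normal depth tolerate 40 hours at 37 °C, and an occasional contaminant is covered by your surplus. If all twelve are labelled negative, five would have to fail before the class ran short.

Expect about 95% of the labelled plates to qualify, usually eleven or twelve plates. This is a reasoned estimate, but I am confident you will have at least eight. Keep both the schedule and the twelve plates.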